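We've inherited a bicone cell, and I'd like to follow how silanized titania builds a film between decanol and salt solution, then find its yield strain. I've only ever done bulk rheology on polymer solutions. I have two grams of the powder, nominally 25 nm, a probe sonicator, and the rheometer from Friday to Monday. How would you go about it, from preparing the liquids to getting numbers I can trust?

Probe sonicate 0.1 wt% titania in decanol for five minutes, pulsed and cooled. Settling mimics film growth, and dissolved water may promote it, so before Friday, stand dry and water-saturated dispersions over salt solution overnight, matching the cell's material and depth. If saturation speeds settling, use dried decanol. Otherwise, shake the liquids together and separate overnight, since mutual dissolution causes drift.

On Friday, calibrate inertia and friction, position the bicone edge at the aqueous surface, and add particle-free decanol to establish your noise floor.

Reload with dispersion, cover, and follow 0.05% strain at 1 rad/s and 25 °C overnight. If G′ plateaus before sediment appears, sweep from 0.01 to 100%, reporting yield as a 10% fall in G′, alongside the G′/G″ crossover. An endless rise with haze and unchanged pendant drop tension suggests sediment. Repeat fresh on Saturday and Sunday, trying 0.5 wt% if nothing forms.

Unlike bulk measurements, these need correcting for drag from both liquids. Trust torques well above the blank, ideally tenfold.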